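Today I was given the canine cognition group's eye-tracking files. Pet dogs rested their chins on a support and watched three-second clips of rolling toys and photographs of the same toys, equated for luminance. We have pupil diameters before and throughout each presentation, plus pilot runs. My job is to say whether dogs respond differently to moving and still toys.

Each trace combines a common onset reaction with a response to the particular stimulus. In humans, the latter can show by 350-500 ms, so discarding a second as reflex could lose real differences. I will average baseline-corrected diameter over all three seconds, then fit diameter = a + b × time over the early divergence and compare slopes within dogs. The human timing is tentative, so our pilot curves must set that interval. Before crediting motion perception, I will need controls matched for contrast and spatial frequency too.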